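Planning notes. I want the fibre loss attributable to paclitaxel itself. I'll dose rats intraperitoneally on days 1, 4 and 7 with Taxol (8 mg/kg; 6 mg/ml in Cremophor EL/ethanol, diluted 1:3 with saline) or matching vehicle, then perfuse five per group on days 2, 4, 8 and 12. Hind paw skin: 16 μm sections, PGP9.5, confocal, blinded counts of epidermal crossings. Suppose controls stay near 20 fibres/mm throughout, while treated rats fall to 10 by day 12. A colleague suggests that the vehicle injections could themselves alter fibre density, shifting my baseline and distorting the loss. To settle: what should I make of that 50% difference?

I should read the 50% difference as fibre loss attributable to paclitaxel: about 10 fibres/mm by day 12, relative to matched vehicle.

My colleague's suggestion is reasonable in principle, since Cremophor EL is not biologically inert. However, both groups receive the same Cremophor, ethanol, volume and injection schedule, so any effect of those is already included in the control value. Paclitaxel is the only thing that differs.

The controls also stay near 20 fibres/mm from day 2 to day 12. If vehicle were damaging fibres, I would expect a decline as the doses accumulated. A hidden baseline shift would have to be complete within a day of the first injection and then be unaffected by two more, which is implausible. Even then, both groups would share it.

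I'll keep the design and report that paclitaxel, in this formulation, halved intraepidermal fibre density by day 12. I'll give the difference with its confidence interval, using each rat as the unit (five per group), and use the earlier time points to show when the loss begins.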